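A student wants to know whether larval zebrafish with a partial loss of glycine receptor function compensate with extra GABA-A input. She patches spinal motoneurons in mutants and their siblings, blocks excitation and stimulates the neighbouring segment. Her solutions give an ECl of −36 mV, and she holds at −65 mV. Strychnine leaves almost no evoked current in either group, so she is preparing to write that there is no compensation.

First measure a current-voltage relation for each component in every motoneuron, then compare the slopes.

Question 1: How should she do that?

She should evoke responses from −105 to +15 mV with a caesium and QX-314 internal, before and during strychnine, and confirm that gabazine removes the remainder. She then plots baseline-subtracted mean current against voltage, corrected for junction potential and series resistance error. Splines give GABA directly and glycine by subtraction from control. Their slopes at −60 mV yield g_GABA/(g_GABA + g_gly).

Question 2: Why are her present traces inconclusive?

Open channels pass no net current at reversal. GABA-A responses can reverse 10–15 mV below glycine responses and as far as about 30 mV below calculated ECl. If hers reversed at −63 and −51 mV, the driving forces would be 2 and 14 mV, understating the GABA/glycine ratio sevenfold.

Question 3: Must zebrafish behave this way?

No. The evidence is mixed and the cause is unresolved. She should locate both zero crossings herself, and can keep using current ratios if they match.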